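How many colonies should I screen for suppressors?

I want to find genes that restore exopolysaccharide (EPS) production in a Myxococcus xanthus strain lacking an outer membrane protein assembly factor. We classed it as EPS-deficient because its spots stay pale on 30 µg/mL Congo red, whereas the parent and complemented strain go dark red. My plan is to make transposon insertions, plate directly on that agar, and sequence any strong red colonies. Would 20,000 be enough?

The detail that matters is the missing outer membrane assembly factor. Envelope mutants can be inhibited by routine Congo red concentrations, and poor growth looks pale even when EPS is normal. Complementation repairs dye resistance as well. Your screen could therefore select for dye tolerance in a strain that never lacked EPS, however many colonies you pick through.

Establish the phenotype first, starting with five-day incubations at 33°C.

1. Spot the parent, mutant, complement and a known EPS-negative strain on matched agar with and without Congo red. Record thickness and color separately. Thinning only on dye points to toxicity.

2. Quantify survival even if the spots look healthy, because crowding masks losses. Plate tenfold dilutions on 1.5% agar with and without dye, in three replicates. Using colony-forming units (CFU), calculate efficiency = (CFU/mL with dye)/(CFU/mL without). Fold sensitivity = parent efficiency/mutant efficiency.

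3. Grow the four strains on 0.5% agar with 50 µg/mL calcofluor white and, separately, 20 µg/mL trypan blue. Growth must be comparable and the negative control faint. Reduce any dose that inhibits growth. This step and the counts decide whether your project can work.

4. If the mutant is sensitive, compare its response to vancomycin and rifampin with its response to ampicillin, alongside the parent. Extra susceptibility only to the bulky or hydrophobic drugs supports a leaky outer membrane. Use several probes, since a barrier defect need not affect them all.

Low survival with normal alternative stains means you have no detectable EPS defect to suppress, although plates can miss modest changes. Weak alternative stains with unaffected growth and survival mean you can go ahead and size the screen. If both defects are present, screen on a stain the mutant tolerates.

Evidence for this effect is narrow and cannot predict its size in your strain. Your own counts will tell you in about a week.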